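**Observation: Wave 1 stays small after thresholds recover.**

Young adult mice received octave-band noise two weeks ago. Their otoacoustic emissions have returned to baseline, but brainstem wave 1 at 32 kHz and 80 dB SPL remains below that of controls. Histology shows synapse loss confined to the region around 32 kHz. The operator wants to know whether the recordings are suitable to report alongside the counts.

Report them as recorded. An 80 dB SPL tone becomes a poorer choice when you are predicting broad synapse loss from aging or long-past noise, where 60 works better. These mice have a focal lesion only two weeks old, and lowering the level does not improve prediction of that injury. Compare the 80 dB amplitudes between groups as usual, with the animal as the unit, and describe the reduction as consistent with the histology. Take the size of the loss from your counts, since amplitude estimates it only coarsely.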